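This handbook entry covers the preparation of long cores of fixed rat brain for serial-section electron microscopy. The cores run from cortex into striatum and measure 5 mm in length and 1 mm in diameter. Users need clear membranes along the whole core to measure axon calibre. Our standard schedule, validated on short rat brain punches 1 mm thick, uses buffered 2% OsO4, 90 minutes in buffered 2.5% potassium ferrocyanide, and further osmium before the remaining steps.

1. Check the smallest dimension, because reagents enter through the nearest surface. Ferrocyanide timing needs reconsidering above roughly 1 mm. In such blocks, a short bath can leave gradients, whereas prolonged soaking can leach osmium from the exterior and eventually break up the tissue. These cores are 1 mm wide, so no point lies more than 0.5 mm from the solution, just as in the short punches.

2. Osmicate for the standard time. Extra length adds nothing to the distance that the stain must travel, so no scaling is needed.

3. Keep the cores apart and fully submerged, so that their sides stay exposed.

4. Give the normal 90 minutes of ferrocyanide. The schedule already covers this thickness, and a series of trial durations would use up tissue needlessly.

5. Complete all later steps as written, including the further osmium, because the validation applies to the whole sequence.

6. Look at peripheral and central membranes during routine inspection of the first sections, which catches ordinary processing faults, and then begin measuring axons.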